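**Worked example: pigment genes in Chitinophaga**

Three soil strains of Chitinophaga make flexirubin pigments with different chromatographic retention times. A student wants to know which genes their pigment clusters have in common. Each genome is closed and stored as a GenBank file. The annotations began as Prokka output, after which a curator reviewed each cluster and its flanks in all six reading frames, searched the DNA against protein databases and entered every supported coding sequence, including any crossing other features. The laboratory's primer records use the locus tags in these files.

The first decision is which file to analyse. Unreviewed Prokka output can mislead, because the program by default deletes coding sequences that overlap predicted RNAs, and antiSMASH carries those omissions forward. With such files, one starts again from unannotated DNA. Here, however, the regions have been curated directly against the sequence, and overlapping genes were included. Anything the filter removed has already had its place restored, so the student should use the GenBank files in the ordinary way.

First, run each genome through antiSMASH:

`antismash --taxon bacteria --genefinding-tool none --cb-knownclusters --output-dir flexirubin_A strain_A.gbk`

This retains the curator's gene boundaries, names and locus tags. KnownClusterBlast also reports similar characterised clusters, which can suggest functions.

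Second, locate the pigment region in each result and choose comparable limits using the conserved flanking genes. The regions drawn by antiSMASH often include neighbours that have no role in the pathway.

Third, export the proteins and compare them between strains with blastp. Pair them using sequence identity, alignment coverage and gene order. Position is particularly helpful when a cluster contains two enzymes from the same family.

Fourth, make a table with a row for each set of corresponding genes and a column for each strain. Fill it with the existing locus tags so that it agrees with the primer records.

Fifth, confirm any blank cell as one would in any comparison, by running tblastn with the protein from another strain and viewing the interval between the expected neighbours. This separates a deletion from a damaged gene or a copy elsewhere in the genome. Score each gene as present, disrupted or absent. Since the genomes are closed, no entry will be left unresolved by a contig end.

Finally, set the table beside the chromatograms. A gene whose distribution follows a pigment difference is a candidate, and deletion or complementation can then test its role.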